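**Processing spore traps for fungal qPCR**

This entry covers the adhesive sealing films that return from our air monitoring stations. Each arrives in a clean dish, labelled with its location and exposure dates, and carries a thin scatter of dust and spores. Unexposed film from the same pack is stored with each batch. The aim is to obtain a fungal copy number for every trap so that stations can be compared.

1. **Extract the film along with its catch.** Releasing spores in ethanol or acetone and drying the liquid down can eliminate all amplification. Beating the film gives roughly the yield of spores added directly.
2. **Confirm that the adhesive tolerates beating.** Bio-Rad Microseal 'B' does, whereas carbon tape sheds clumps and can give no signal. Spike, beat and inspect any unfamiliar material.
3. **Cut several 3 × 1 cm pieces per trap.** Spores can settle unevenly.
4. **Fold each so that only its edges meet.** Beads must reach the sticky face.
5. **Put each in its own PowerSoil Pro tube with 800 µL of lysis buffer.** The spores can then be lysed where they lie.
6. **Run two sets of three 45-second cycles at 4.5 m/s.** Pause for 15 seconds between cycles and ice after each set to limit heating. Complete the kit and elute in about 36 µL.
7. **Include blanks and matched spore aliquots with and without film.** Supporting evidence is limited, so check that film copies divided by no-film copies come out near one.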